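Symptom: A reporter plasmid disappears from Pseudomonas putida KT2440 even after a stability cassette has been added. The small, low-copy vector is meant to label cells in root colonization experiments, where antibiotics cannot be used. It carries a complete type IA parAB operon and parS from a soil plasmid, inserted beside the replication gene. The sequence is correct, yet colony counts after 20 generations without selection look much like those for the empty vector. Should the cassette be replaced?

Rebuild the construct before rejecting the cassette. ParB loads at parS and spreads into adjacent DNA, where it can silence replication or selection genes. On a small vector, that damage can cancel the benefit of working partition.

Remedy: Place one symmetric, high-affinity lac operator on each side of the entire cassette, and add lacIq to the backbone. Keep the origin, replication genes, marker and reporter outside the operators. Bound LacI forms the barrier, so operators without an abundant supply of repressor can leave the symptom unchanged. Omit IPTG and other lac inducers. Terminators will not stop ParB, and spacers are unreliable because it can travel several kilobases.

Verification: Confirm that the empty vector is lost quickly. Then compare empty and cassette-bearing vectors, each with and without lacIq, at 0, 20 and 40 generations in three independent cultures. Measure copy number by qPCR. Stabilization that requires lacIq suggests that spreading was hiding partition activity.

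Support for this remedy is limited and comes from E. coli, so run all these controls in P. putida itself.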